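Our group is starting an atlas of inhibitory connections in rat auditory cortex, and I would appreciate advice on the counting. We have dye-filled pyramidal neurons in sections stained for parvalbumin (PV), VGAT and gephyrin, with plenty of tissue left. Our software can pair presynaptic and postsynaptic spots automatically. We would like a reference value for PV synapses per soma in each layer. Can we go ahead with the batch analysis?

Stain for GABA-A α1 before running the batch. Count PV/VGAT boutons with receptor sandwiched against the filled soma, validate the distances with shifted channels, and annotate gephyrin afterwards. In mouse neocortex, something like a quarter of genuine somatic inhibitory synapses show no gephyrin, and over half of confocal appositions can appear negative. Pairing on gephyrin could therefore leave your atlas with low counts skewed towards large terminals. Results are inconsistent across labs, and rat auditory cortex needs its own calibration, so examine some negative contacts by serial electron microscopy before publishing reference values.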